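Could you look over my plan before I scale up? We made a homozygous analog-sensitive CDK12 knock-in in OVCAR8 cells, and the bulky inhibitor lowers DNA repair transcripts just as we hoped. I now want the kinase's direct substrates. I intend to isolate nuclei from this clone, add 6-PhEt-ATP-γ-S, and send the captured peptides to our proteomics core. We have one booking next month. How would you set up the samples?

Build a version of your clone that expresses extra, tagged CDK12-AS now. A good inhibitor response can coexist with labeling so weak that even polymerase II is missed. Confirm higher expression by immunoblot and cyclin K binding by immunoprecipitation. You may recover severalfold more sites, although support for that is limited and your own pilot should decide.

For each of at least two replicates, prepare nuclei containing about 1 mg of protein. Rotate them for two hours at 30°C in 2 mL of 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂, 0.5 mM MnCl₂, protease inhibitors and 100 µM analog, omitting ATP and GTP. Your negative controls are wild-type nuclei with analog and overexpressing nuclei with ordinary ATP.

Before submitting, treat aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. The supplemented line should clearly outshine your clone. If the clone already labels strongly and yields known substrates, use it instead.

Accept sites shared by all replicates and absent from both controls. Look for polymerase II's noncanonical C-terminal repeats, which trypsin can cut. Finally, test candidates by inhibition at endogenous levels, including combined CDK12/13 inhibition, since excess kinase can label spurious targets.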